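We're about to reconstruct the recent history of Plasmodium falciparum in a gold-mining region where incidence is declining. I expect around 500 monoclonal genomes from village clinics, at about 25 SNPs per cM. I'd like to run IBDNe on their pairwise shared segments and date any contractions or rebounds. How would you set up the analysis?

Use hmmIBD with a 2 cM minimum, and test the pipeline before dating anything. IBDNe often shows a false dip around 20 generations ago in this species. In simulated shrinking populations, immediate relatives' segments cause part of it, and removing them greatly reduces it. Those segments are long, so a 4 cM cutoff leaves them in.

Not all labs get the same result, so simulate a smooth decline with your sampling, markers and recombination rate, keeping the genealogies. Drop true segments younger than 1.5 generations and any calls overlapping them in the same pair. Fit true and called segments before and after.

A shallower dip makes relatives a possible source in your clinic data. A dip remaining only in calls suggests calling errors, while one remaining in true segments suggests the estimator or sampling.

Real segment ages are unknown, so prune isolates until no pair shares over half its genome. Field curves still dip afterwards, for reasons that remain unresolved. Publish the broad trend, and describe any such dip as a possible artifact unless independent evidence backs it.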